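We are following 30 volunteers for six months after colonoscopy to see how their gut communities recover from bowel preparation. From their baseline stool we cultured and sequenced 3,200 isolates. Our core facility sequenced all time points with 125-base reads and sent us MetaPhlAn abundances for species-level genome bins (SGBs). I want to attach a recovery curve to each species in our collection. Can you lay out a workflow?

Run simulated reads from isolates in every bin through the facility's MetaPhlAn pipeline, and let its answers determine which curves you attach. Nearest-genome labels are usually adequate, but MetaPhlAn relies on markers and sometimes reports a whole bin under another SGB, even when the databases match. A species that recovered well could then look absent throughout.

First, ask the facility for its software version, database release and settings. Compare your assemblies with that release's SGB centroids using FastANI, substituting a representative where no centroid exists. Pencil in the best hit exceeding 94% identity and 30% aligned fraction, meaning matched fragments over total query fragments. These thresholds are practical choices for gut bacteria.

Second, gather every genome that fell short, plus three to five chosen randomly from each bin. That number is untested, and you can profile more to see whether the answers hold. Covering all bins matters most, since convincing matches can also be reported differently.

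Third, generate 125-base reads at tenfold coverage with ART's HiSeq 2500 model, keeping genomes separate, and profile them exactly as the facility did. A pure isolate should give one dominant SGB. Investigate multiple substantial hits for contamination or ambiguous markers.

Fourth, count each pairing of FastANI and MetaPhlAn labels, which also gives your own mismatch rate. Retain matching labels. Rename a whole bin when its tested members share one alternative. Where they differ among themselves, profile the remaining members and decide one by one. Rescue genomes below the thresholds with their MetaPhlAn labels, discarding only those unassigned by both routes.

Fifth, store both labels and the final decision, then attach curves using MetaPhlAn's exact identifiers, group suffixes included. This aligns the datasets without proving either taxonomy right.

Last, inspect frequently cultured bins that never appear at any visit. If their own simulated reads go undetected, their abundance and recovery are unknown.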